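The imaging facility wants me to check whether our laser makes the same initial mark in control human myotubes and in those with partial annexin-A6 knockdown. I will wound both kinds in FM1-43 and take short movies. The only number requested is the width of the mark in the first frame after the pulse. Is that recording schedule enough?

A quick repair percentage from these movies could understate the knockdown's effect. In one such line, about half the traces defy classification, while most wounded cells, unlike controls, are gone within an hour. That varies from lab to lab, so for a repair claim I would check our cells with gridded one-hour counts, scrambled and unwounded controls, and viability staining.

Here, though, I only owe a first-frame width, which nothing afterward can change. I will hold the laser settings constant, take the short movies and compare the widths.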